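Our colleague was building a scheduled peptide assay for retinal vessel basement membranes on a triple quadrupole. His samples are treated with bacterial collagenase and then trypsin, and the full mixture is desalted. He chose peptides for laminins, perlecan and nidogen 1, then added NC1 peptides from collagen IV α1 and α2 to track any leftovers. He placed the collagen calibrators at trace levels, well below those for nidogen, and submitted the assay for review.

The collagen calibrators are probably too low. Collagenase destroys the helix, yet collagen IV remains a leading source of tryptic signal when the whole digest is kept, likely through the very NC1 domains he is targeting. In untargeted profiles, expect its chains together to give several times the area of nidogen 1. Individual peptides respond differently, so he should inject a dilution series of one fully dissolved sample and bracket the responses with his calibrators. Calibrated α1 at about twice α2 provides a rough check.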